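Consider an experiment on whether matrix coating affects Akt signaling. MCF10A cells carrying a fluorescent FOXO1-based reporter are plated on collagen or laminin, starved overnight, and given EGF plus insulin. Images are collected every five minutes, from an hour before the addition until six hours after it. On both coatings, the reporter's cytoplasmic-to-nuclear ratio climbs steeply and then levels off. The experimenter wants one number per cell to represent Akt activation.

Under these conditions, the reporter becomes Akt-specific only about an hour after stimulation. Other kinases probably contribute earlier, so even fully Akt-inhibited cells show a transient rise before settling low. Scoring the initial peak therefore tends to overstate Akt's contribution, and baseline subtraction cannot remove something the stimulus itself causes.

Instead, take each cell's median ratio over 90-360 minutes and subtract its prestimulus median. Validate this window on both coatings by pretreating separate wells with MK2206 or ipatasertib. Both should score near or below unstimulated wells, while stimulated vehicle controls remain elevated.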